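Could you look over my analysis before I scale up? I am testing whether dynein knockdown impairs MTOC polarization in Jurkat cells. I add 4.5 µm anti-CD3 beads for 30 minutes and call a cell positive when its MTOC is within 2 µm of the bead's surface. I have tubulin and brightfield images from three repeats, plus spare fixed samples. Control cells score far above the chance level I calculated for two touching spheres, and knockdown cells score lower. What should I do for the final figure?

Make the final figure with a flat stimulatory surface. Jurkat cells can efficiently engulf anti-CD3 beads, so your positives may include internal beads with no surface synapse. Your knockdown could be changing uptake, polarization or both.

Your baseline also assumes that the bead is outside. Ignoring the nucleus, a random point in a 10–12 µm cell meets your criterion roughly 3–5% of the time for an external bead, but 20–40% for one just inside the membrane. Agreement among repeats cannot separate these cases.

Run the assay as follows:

1. Coat glass chambers with anti-mouse IgG at 25 µg/ml for one hour at 37°C.
2. Keep the cells on ice for 20 minutes with mouse anti-CD3 at 1 µg/ml.
3. Move them into the chambers for 15 minutes at 37°C, and fix with warm 4% paraformaldehyde.
4. Stain with phalloidin and rabbit anti-tubulin. An anti-mouse secondary would also detect your stimulating antibody.
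5. Collect z-stacks of random fields at about 0.2 µm spacing. Score every cell, with at least 70 per condition.
6. Count a cell as polarized only if both xz and yz views place its MTOC centrally and at the glass.
7. Set any numerical cutoff from cells on a non-activating adhesive surface. Also report MTOC height divided by cell height, because spreading alone lowers the MTOC.

To interpret your earlier work, stain the spare samples for cortical actin and take z-stacks, since brightfield can miss uptake. Report the fraction of beads engulfed or deeply wrapped, and score only surface contacts. If uptake is common, exclusion will not rescue the comparison, because the remaining cells may be unrepresentative.

The evidence for efficient Jurkat uptake is qualitative, and the percentages above are only geometric estimates. If uptake proves rare in both of your groups, the bead data remain usable.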